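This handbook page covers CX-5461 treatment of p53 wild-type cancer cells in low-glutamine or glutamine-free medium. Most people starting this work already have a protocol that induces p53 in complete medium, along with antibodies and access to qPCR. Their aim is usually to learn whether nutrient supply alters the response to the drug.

Establish the dose in the deprived medium before claiming that signalling is blocked.

1. Precondition for about 16 hours in deprived medium or 4 mM glutamine, so that deprivation precedes treatment.
2. Run vehicle, 1 µM and 10 µM in each for 8 hours. This step matters most. Without glutamine, 1 µM can leave pre-rRNA and p53 unchanged despite ongoing uL5/uL18 synthesis, while 10 µM can restore both responses. If only one dose fits, try 10 µM.
3. Assay p53 and pre-rRNA (5′ external transcribed spacer RT-qPCR) against medium-matched vehicle, because baselines can differ. Keep the lowest dose that alters both.
4. Read two flat results as possible underdosing. A pre-rRNA fall alone points downstream. Include an MDM2 inhibitor to show that p53 can accumulate.
5. Label nascent RNA, because levels also reflect decay.
6. Add γH2AX, uL5/uL18 knockdown and titrated BMH-21 controls, because topoisomerase II effects can also raise p53.
7. Repeat for new lines, drugs or dialysed serum, because rescue is documented only in colorectal cultures.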